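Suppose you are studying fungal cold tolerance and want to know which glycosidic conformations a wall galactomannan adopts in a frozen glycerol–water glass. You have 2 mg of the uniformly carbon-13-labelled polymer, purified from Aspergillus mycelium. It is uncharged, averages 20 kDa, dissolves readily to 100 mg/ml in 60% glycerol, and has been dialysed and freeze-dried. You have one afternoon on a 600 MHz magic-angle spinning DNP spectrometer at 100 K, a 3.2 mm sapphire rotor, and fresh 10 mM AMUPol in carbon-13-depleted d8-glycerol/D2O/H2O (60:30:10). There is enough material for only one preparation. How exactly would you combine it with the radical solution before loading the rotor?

Two milligrams at 100 mg/ml needs at least 20 µl, and a 3.2 mm sapphire rotor holds roughly 25 to 30 µl, depending on its plug. Dissolving everything in 25 µl gives about 80 mg/ml, so solubility and capacity are compatible.

Would much less liquid be better? Barely wetting the powder is customary for insoluble cell walls, but you want conformations of chains surrounded by glass. A paste could preserve contacts from freeze-drying and distribute the radical unevenly, without adding any carbon. Much more liquid would separate the chains further, but leave precious material outside the rotor. At 80 mg/ml these short chains may touch occasionally, yet I would expect local linkage geometry to change little in so soluble a polymer.

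Next comes the radical. Far below 10 mM, polarization builds slowly, while far above it, bleaching and faster relaxation eat away the gain. Your stock sits in the useful middle. Strong binding could raise the local concentration, but a neutral, hydrophilic sugar offers little reason for that, and purified, dialysed material should carry little that reduces nitroxides.

The polymer also brings protons. About half a mole of residues per litre adds roughly five molar hydrogen to the solvent's eleven, a modest shift on a broad optimum. The glycerol remains sufficient to form a glass, and its carbon-13 depletion keeps background low beneath the sugar signals. Neither calls for adjusting the recipe.

What remains is mechanical, since a viscous droplet is easily lost or incompletely mixed.

I would add 25 µl of the radical solution, as supplied, directly to all the powder in a small low-binding tube, stir gently at room temperature, and let it dissolve. Check that it is clear and free of gel specks, then transfer it by brief centrifugation to limit losses, plug the rotor and freeze it in the probe. I am quite confident in this ordinary preparation.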